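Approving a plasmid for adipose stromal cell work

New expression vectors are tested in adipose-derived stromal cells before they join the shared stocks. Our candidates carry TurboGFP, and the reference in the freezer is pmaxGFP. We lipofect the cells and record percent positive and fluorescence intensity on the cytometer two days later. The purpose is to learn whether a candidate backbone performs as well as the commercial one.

1. Replace pmaxGFP's reporter with the candidate's exact insert, including its start context. TurboGFP, though closely related, gives dimmer cells that hide in autofluorescence, so the unmodified reference looks misleadingly good.
2. Transfect the candidate (A), rebuilt reference (B) and original (C) in equimolar amounts on several days, because results drift.
3. Judge the backbone by same-day A/B for both readouts, because only those plasmids share a reporter.
4. Record B/C as the reporter effect, because the evidence is too limited to supply a standard correction.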